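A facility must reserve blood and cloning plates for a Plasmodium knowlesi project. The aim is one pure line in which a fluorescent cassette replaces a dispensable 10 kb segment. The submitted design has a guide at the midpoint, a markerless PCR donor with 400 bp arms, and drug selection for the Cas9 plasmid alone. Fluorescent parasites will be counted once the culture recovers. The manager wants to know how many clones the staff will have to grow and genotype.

The workload follows from which parasites survive. Suppose a fraction u escapes cutting, and a fraction r of the rest repairs from the donor. Without canonical end joining, nearly all others die. Assuming equal growth, the edited share is

p = r(1 − u)/[r(1 − u) + u].

When u is small, p is approximately r/(r + u). Even rare repair therefore gives half edited survivors if escape is equally rare. This probably explains why distant arms work, and why budgeting hundreds of clones is excessive.

Beside the cut, r already exceeds u, so improving it gains little. At 5 kb it gains much more: expect p near one seventh with 400 bp arms and near one half with 800 bp arms.

All n clones are unedited with probability (1 − p)^n. Holding that to 5% requires n ≥ ln(0.05)/ln(1 − p), or about twenty clones against five.

So request 800 bp arms, retain the guide, and budget for 8 to 12 clones. These values of p are thinly supported, so recalculate from the fluorescence count after recovery.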